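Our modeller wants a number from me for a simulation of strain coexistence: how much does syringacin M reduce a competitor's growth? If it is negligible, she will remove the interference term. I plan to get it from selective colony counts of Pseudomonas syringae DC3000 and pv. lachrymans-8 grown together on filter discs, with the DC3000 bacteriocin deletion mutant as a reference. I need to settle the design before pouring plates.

The number I give her will depend on how I treat the discs. This pair shows suppression after drying and regrowth, and none in undried culture. A routine assay would hand her a value near zero, and she would delete a real interaction. Adding UV-B or mitomycin C could lead to the same mistake. I need to dry and regrow the partners together.

I'll combine lachrymans-8 1:1 with the producer, and separately with the mutant, at OD600 0.01. Each 6 mm disc gets 5 µL and sits on King's B overlaid with 0.5% agar containing 1 mM CaCl₂. After 16 hours at 28°C, half the discs from each mixture come off the agar for 4 hours at room temperature, sealed in a container where saturated MgCl₂ holds the relative humidity at 32.5%. The rest stay undried. All of them then go onto fresh overlaid plates until 48 hours from spotting, when I count both strains selectively.

Drying will cost me roughly 99% of the producer cells, and I must keep that kind of mortality out of the bacteriocin estimate. First I'll check that producer and mutant recover to similar numbers. Then, within each treatment, I'll calculate:

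Suppression = log10(target count with mutant ÷ target count with producer).

I expect about zero without drying and a positive value after regrowth, with the target still present.

She may want to model this as release from dying cells. That is a likely explanation, but concentration of the protein or a more vulnerable target could give the same counts, so it would have to go in as an assumption. The estimate also belongs to this pair at 1:1 on discs, and isn't established for attached leaves. I'll send both values with their conditions, and ask her to base the decision about the term on the dried and regrown comparison.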